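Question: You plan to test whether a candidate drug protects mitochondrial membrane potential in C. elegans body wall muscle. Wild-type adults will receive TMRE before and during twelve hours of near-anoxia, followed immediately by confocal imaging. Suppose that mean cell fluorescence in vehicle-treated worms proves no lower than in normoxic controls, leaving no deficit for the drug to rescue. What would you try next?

Model answer: An unchanged average is being taken to mean an unchanged specimen. Yet a stress can dim one stained compartment while generating another, and a measurement that adds them together may show neither event.

Here the mitochondria may have lost potential while protein aggregates formed within them. TMRE stains these hypoxic aggregates, including in wild-type animals, although whether that staining depends on potential is unknown. Their light could fill in the deficit. Lengthening the exposure or abandoning the assay would therefore be premature.

Reanalyze the images with the puncta excluded from the potential measurement and counted as a separate outcome. Working in unsaturated, background-subtracted slices, draw a mask that keeps dim mitochondria. Identify compact spots brighter than their surroundings, using identical settings for every group, and cut them out with a border of about one optical resolution width. Normalize each worm's median remaining intensity to that day's normoxic controls. A concealed deficit should now emerge and persist across reasonable detection settings. Confirm that FCCP collapses the retained signal, then assess the drug on both that signal and puncta per field.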